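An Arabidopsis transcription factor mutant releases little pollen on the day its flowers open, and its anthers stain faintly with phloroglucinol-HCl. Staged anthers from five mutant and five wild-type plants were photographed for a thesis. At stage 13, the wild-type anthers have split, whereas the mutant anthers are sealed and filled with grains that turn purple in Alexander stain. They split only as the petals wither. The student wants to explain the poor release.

Start from how a grain reaches the outside. It must be made, survive, and be let out while it can still be useful. As rough bookkeeping, this gives:

Useful pollen released = grains made × fraction surviving × fraction let out on time.

A low total can come from any of these factors, so shedding alone cannot identify the cause.

Next, consider where the color comes from. Phloroglucinol reacts mainly with coniferaldehyde residues, so its intensity depends both on how much lignin is present and on how rich that lignin is in those residues. An anther can therefore be nearly colorless yet lignified and able to open. The stain measures none of the three factors. When only staining and shedding are known, it is easy to blame opening for a shortage that really comes from pollen abortion.

It follows that the factors must be observed directly, and here they have been.

1. Read production from the contents of the anther. These anthers are filled, so there is pollen to release.
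2. Read survival from Alexander staining of intact anthers. Aborted grains would be green and collapsed. These are purple, so they have kept their cytoplasm through stage 13.
3. Read opening against wild type at the same stage. The stomium should be open at stage 13, but these anthers stay sealed until the flower withers.
4. Confirm that the comparison covers at least three biological replicates. Five plants per genotype meets that requirement.

The factor that has fallen is the fraction let out on time, so the ordinary reading is right. The student should go ahead and write that delayed dehiscence traps pollen and reduces its release, citing the staged photographs. The faint staining can be reported alongside as suggesting altered lignin content or composition, in keeping with the opening defects of some secondary wall mutants.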